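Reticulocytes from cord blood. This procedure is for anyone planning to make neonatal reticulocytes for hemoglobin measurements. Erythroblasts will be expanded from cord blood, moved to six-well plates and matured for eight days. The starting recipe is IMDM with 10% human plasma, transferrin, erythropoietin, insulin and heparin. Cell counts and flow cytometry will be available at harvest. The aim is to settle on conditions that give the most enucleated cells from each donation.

1. Test the basal medium first, because supplement adjustments cannot reveal its effect. With erythroblasts from adult blood mononuclear cells, human plasma-like medium (HPLM) gives more cells and about twice the day 8 enucleation of IMDM. That advantage is not established for cord blood.
2. Split one batch between HPLM and IMDM at equal density, so that the cells are the same.
3. Give both 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin. This recipe works for cord blood cells in HPLM. Keep a third portion in the starting recipe to show what a change would gain.
4. Feed all wells on days 3 and 6, since unequal feeding would confound the comparison.
5. On day 8, score CD235a-positive, DRAQ5-negative cells and confirm on cytospins. Leave objects under 7 µm out of counts, because extruded nuclei inflate them.
6. Multiply cell count by enucleated fraction, since a percentage hides cell loss.
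7. Adopt HPLM if it yields the most and does so again with other donations. Otherwise, keep IMDM.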